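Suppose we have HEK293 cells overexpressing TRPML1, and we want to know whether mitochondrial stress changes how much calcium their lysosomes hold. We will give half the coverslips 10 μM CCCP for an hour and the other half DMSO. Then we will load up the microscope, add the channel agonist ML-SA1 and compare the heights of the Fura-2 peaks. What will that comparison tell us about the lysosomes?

Your CCCP peak will be taller, and you will want to say that the lysosomes hold more calcium. But give identically treated cells GPN, which releases lysosomal calcium without using the channel, and the response is smaller. These two probes usually agree. After this treatment, they go opposite ways.

Remember that an agonist peak depends on how readily channels open, as well as on what lies behind them. In these cells, CCCP raises resting TRPML1 current through reactive oxygen species, so sensitized channels are the likely reason for the taller peak.

So you run both probes. Image in calcium-free solution with 1 mM EGTA, and give each probe its own sister coverslip, or the first will spend the second's calcium. Treat GPN as a rough guide, since nobody has checked this pairing against a direct store measurement.

Have you shown that calcium leaks out through TRPML1? No. A loss unrelated to the channel could look identical. Put both responses in your figure, and label the ML-SA1 peak as agonist-evoked release.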